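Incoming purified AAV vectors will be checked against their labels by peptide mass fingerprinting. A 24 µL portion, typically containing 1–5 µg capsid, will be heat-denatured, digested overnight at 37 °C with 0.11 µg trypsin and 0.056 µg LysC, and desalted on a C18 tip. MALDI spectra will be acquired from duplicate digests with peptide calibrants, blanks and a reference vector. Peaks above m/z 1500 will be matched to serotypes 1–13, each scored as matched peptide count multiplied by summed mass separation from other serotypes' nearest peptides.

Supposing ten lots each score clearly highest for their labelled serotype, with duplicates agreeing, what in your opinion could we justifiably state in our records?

Your fivefold input range gives trypsin-to-capsid ratios of about 1:9 to 1:45, all adequate for overnight digestion with LysC. At the low end, tube walls and the C18 tip will retain some peptides, but 1 µg is still roughly 16 pmol of capsid protein, ample for MALDI. At the high end, you may see more missed cleavages. To change a call, these effects would have to remove the true serotype's distinguishing peaks and supply a rival's, which is unlikely given clear margins and agreeing duplicates.

The handling also adds peaks. Heating and overnight incubation promote deamidation and oxidation, the proteases digest themselves, and any formulation surfactant can survive desalting and suppress signal. Your blanks and reference help expose these effects, and they would be far more likely to weaken scores than to produce ten matches to the labels. For close relatives such as AAV1 and AAV6, which differ at only six residues, I would record the distinguishing peaks.

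Finally, the score selects the best candidate in your panel. A minor contaminating serotype or a small engineered change could leave the winner unchanged, which limits the wording without undermining the identity check.

I think you can justifiably record: "For all ten lots, duplicate MALDI peptide mass fingerprints supported the labelled capsid serotype as the clear best match among AAV1–13, with no evidence of serotype mislabelling." Attach the scores, runner-up margins and control results, and note that the test does not assess minor admixture, unlisted variants, packaged genome, titre or potency.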